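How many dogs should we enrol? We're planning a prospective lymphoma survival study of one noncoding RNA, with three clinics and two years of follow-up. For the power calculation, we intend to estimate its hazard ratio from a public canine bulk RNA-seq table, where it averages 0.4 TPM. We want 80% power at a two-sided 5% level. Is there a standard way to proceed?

Your enrolment target will inherit an effect size obtained with just one definition of the measurement. Where several definitions are defensible, switching among them can move an estimate in ways its confidence interval never counted. People who study teeth run into this: a third molar can be too big for a developmental prediction by length and too small by area, with neither measure clearly better.

Your equivalent of choosing length is accepting that table's pipeline. In human TCGA data, two standard quantifications of a faint gene can correlate at around 0.4 and disagree about survival, probably because there are so few reads to allocate. I can only suspect this in dogs, and can't tell you the direction. But halving the log hazard ratio quadruples the deaths you need to observe, so you could badly misjudge recruitment.

Before calculating anything, get a separately processed quantification, from the raw reads if need be. Another portal may simply carry the same numbers. Choose your primary source before seeing outcomes, match the dogs, and check the correlations and agreement about the median. Standardize each source and fit identical Cox models. Put both per-standard-deviation hazard ratios and intervals in your proposal, and run the power calculation for each, so the budget shows how much depends on processing.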